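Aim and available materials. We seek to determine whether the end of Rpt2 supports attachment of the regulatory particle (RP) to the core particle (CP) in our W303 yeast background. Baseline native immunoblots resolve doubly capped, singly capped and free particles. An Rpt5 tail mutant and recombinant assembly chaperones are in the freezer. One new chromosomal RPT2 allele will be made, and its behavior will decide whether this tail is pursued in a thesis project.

**Allele.** We will delete all three residues of the HbYX motif and confirm the edit by sequencing. This is the decision that most affects the answer. A one-residue truncation makes Rpt3 and Rpt5 proteasomes vulnerable to the chaperone Nas6, yet produces no detectable dissociation for Rpt2, whose contribution emerges with the complete deletion. Yield does not justify the smaller edit, since cells without the motif are viable and provide adequate 26S.

**Extracts.** The new mutant, wild type and the Rpt5 mutant will be lysed with 1 mM ATP and 5 mM magnesium chloride. ATPγS will not be substituted, as it nearly abolishes the response.

**Challenge.** Untreated samples alone are insufficient, because a loosened complex can remain assembled. Each extract will receive 0, 0.1 and 1 µM Nas6. Weak responses will be followed up at doses as high as 10 µM, which wild type withstands.

**Scoring.** Native gels will be immunoblotted for RP and CP. A positive call requires both a decrease in doubly capped particles and an increase in free RP against that strain's zero-dose sample. We anticipate a smaller change for Rpt2 than for Rpt5. Peptidase overlays will not decide the call, because tail mutations can also impair gate opening.

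**Controls.** The Rpt5 strain is the positive control. Rpn14 is the negative control protein, whereas Hsm3 is unsuitable because it dissociates wild type too. Preincubating a parallel aliquot with ATPγS should block dissociation.

**Confirmation in cells.** Expectations for Rpt2 rest on qualitative gels and growth assays, with no affinity measurement. We will check our own call by overexpressing Nas6 and scoring high-temperature growth against empty-vector and wild-type controls.

**Interpretation.** Sensitivity will be reported as a weakened interface, without claiming that Nas6 either forces particles apart or captures released RP. Resistance will not be taken as proof of normal docking. Conclusions will be restricted to this tail in budding yeast.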